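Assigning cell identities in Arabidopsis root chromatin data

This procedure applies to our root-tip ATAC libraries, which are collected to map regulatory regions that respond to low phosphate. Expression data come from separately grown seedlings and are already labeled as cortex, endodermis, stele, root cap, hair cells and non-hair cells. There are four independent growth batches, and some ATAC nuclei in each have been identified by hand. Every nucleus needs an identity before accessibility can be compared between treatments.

The usual instinct is to train the shared embedding to predict the RNA labels, but this rewards performance on cells whose identities we already know. ATAC accuracy generally stays level or drops, and GLUE is particularly prone to losing accuracy, even on shared types. Steps 2 and 3 therefore matter most.

1. Prepare gene counts, peak counts and links between peaks and nearby genes. The links connect assays that share no cells. Avoid binarizing the matrices, which is unlikely to help and often hurts.
2. Fit GLUE with no cell-type loss, because better-separated RNA clusters do not imply better transfer. If good paired root data become available, consider its paired mode or Bridge. Shallow paired data offer little advantage.
3. Classify ATAC nuclei from their 30 nearest RNA neighbors in the completed embedding. Labels introduced at this stage cannot alter the alignment.
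4. Treat any proposal for supervision as an experiment. Minimize original loss + λ × RNA cross-entropy, including λ = 0, and reuse the same seeds and neighbor classifier. This isolates the effect of the label term.
5. Measure recall for each shared type among hand-identified ATAC nuclei, and take the mean. Equal weighting stops abundant types from hiding failures.
6. Set λ with two growth batches and assess it with the other two, because tuning flatters the score. Adopt it only when the gain is larger than differences between repeat runs. Projects lacking ATAC annotations keep the software default.
7. Investigate poor scores by dropping assay-specific types and then matching proportions in the annotated subset. Also correlate each type's expression and gene activity over 2,000 variable genes. These checks help distinguish mismatched composition from weak agreement between assays.

This guidance rests mainly on simple added classifiers in human and mouse tissue. Plants may differ, as do some tools, including scDML, which can gain from supervision. Steps 4 to 6 show whether that applies to our roots.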